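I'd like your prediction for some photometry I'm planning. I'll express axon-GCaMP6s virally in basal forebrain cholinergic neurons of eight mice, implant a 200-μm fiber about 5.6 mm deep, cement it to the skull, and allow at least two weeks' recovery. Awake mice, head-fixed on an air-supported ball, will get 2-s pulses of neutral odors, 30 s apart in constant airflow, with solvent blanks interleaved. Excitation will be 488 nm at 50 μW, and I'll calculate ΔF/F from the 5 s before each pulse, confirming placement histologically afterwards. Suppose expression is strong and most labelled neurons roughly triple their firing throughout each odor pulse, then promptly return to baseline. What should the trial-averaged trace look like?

Let's draw the firing first, as a two-second box at three times baseline. Each spike admits calcium, and GCaMP6s turns that into fluorescence that rises over roughly 0.1 to 0.2 seconds and decays over a second or two. When we add those responses together, the box becomes a rounded climb with a tail.

Now we ask whether movement could overwrite that shape. Mice may sniff or run at odor onset, and odor-locked motion would survive averaging without necessarily appearing in the blanks. We have no reference wavelength to subtract it. But the head is fixed, the fiber is cemented to the skull, and we are pooling light from deep, brightly labelled tissue, so small displacements exchange very little of the sampled volume. Artifacts would need to reach several percent to compete, whereas a rough expectation here is around a percent or less. They might add a small wiggle.

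We should also ask whether an axon-targeted sensor gives signal at this depth, near the cell bodies. These neurons have proximal axons and local collaterals there, and the targeting is an enrichment, so with strong expression we should have plenty of indicator reporting their spikes.

So we expect a clear positive transient that begins within a few hundred milliseconds of the firing increase, builds through the pulse, and peaks around odor offset. It then decays with a rough half-time of one to two seconds, reaching baseline within about five to ten seconds, well before the next baseline window. The peak could be roughly several percent to a few tens of percent ΔF/F, far short of 200%, because resting fluorescence and background don't triple with firing. Blanks should stay nearly flat, and the tail reflects calcium clearance and indicator kinetics after firing has already recovered.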